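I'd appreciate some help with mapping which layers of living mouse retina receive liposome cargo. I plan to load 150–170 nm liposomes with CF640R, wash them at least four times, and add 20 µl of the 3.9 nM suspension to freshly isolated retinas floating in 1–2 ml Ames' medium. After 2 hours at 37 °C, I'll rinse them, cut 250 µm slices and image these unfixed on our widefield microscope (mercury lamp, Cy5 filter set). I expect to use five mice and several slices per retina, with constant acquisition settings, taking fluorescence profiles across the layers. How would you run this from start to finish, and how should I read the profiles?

CF640R is a far-red dye, which suits this tissue. Retinal autofluorescence does vary by layer, but it comes mainly from flavins, NADH and retinoid products excited by ultraviolet to green light. Little is excited through a Cy5 filter, and your tissue is unfixed and separated from the pigment epithelium. It is therefore unlikely to distort a clear dye profile, and untreated slices will give you the baseline.

Keep the Ames' medium oxygenated and at pH 7.4 throughout. Choose one incubation volume, since 1–2 ml spans roughly 80–40 pM liposomes. Use one retina per mouse for liposomes and the other for vehicle, and incubate both in the dark for 2 hours. Rinse three times, slice perpendicular to the layers and image promptly. Set a nonsaturating exposure on a bright treated slice, keep it fixed, and take a transmitted-light image of each field to identify the layers.

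Draw wide profiles from the ganglion cell side to the photoreceptors, avoiding folds and damaged edges. Subtract the vehicle baseline, align the layer boundaries and average slices within each mouse, giving five replicates.

Read the peaks as the layers where cargo accumulates. Signal falling away from an exposed surface indicates limited penetration, while an interior peak indicates preferential retention. Widefield imaging of thick slices softens boundaries, so report the result as relative cargo signal per layer.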